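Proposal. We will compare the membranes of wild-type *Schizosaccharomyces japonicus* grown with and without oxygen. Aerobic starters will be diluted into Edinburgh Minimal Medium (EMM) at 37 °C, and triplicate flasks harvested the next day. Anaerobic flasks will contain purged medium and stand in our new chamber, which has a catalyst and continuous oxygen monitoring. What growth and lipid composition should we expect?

Review. Most readers will ask about unnoticed oxygen, but purging, scrubbing and monitoring address that reasonably well.

My concern is that any forecast must be imported from other people's apparatus. Where an outcome depends on something still unidentified, matching the written conditions may not reproduce it. A single endpoint then makes matters worse, because a population that has stopped can pass for one still growing. Should your anaerobic cells stall after a few divisions, they could retain much of their air-made lipid. You would underestimate the remodelling of the membrane, and confuse the effects of arrest with those of anoxia.

The favourable outcome is certainly possible. This yeast replaces sterols with hopanoids, so needs none supplied. After two 24-hour anaerobic passages from an optical density of 0.01 in EMM at 37 °C, it can grow at around its aerobic rate, and its unsaturated lipids disappear. But growth in EMM is not found by every laboratory, and the discrepancy remains unexplained.

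Please make the prediction conditional on a pilot in your chamber. Run EMM and yeast extract with supplements (YES) under both atmospheres. Seed the anaerobic flasks from anaerobic precultures in matching medium, and measure lag, doubling time and plateau. If aerobic EMM and anaerobic YES support growth while anaerobic EMM does not, move both arms to YES. Retain the preculture, and set the harvest time from your own curves.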